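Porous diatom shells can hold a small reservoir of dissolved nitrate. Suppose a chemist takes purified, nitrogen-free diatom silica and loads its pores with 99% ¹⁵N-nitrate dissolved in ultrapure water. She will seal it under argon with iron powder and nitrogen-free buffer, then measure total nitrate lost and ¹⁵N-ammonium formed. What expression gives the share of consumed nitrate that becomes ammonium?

Converting an amount P from a mixed reservoir with labeled fraction f yields labeled product L = fP, so P = L/f.

In living marine diatoms that are starved and reloaded, f can be only about one half, possibly through surviving nitrate or unlabeled nitrate entering during reloading. Here the silica and liquids bring no nitrate of their own, making the tracer the sole source. Thus f = 0.99, and P is practically L.

She should calculate the share as usual, dividing ¹⁵N-ammonium formed by nitrate lost.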